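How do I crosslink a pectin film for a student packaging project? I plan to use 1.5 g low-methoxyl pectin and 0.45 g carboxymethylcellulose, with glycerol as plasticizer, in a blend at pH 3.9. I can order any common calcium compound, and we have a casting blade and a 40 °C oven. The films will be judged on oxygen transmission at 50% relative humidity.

Best answer: "Any calcium compound" hides a decision, because you can't add a metal ion by itself. Its companion helps set the pH, and the pH sets what fraction of a weakly acidic polymer is charged enough to hold the metal. The effect is steepest near the pKa.

For pectin that is about 3.5, which is just where calcium chloride takes a blend like yours. Only half the carboxyls are then ionized, compared with around 90% or more using acetate or propionate. Ordering chloride out of habit could therefore leave you with higher oxygen transmission, and send you adjusting everything except the salt.

At matched calcium, those two weakly basic salts can give a better oxygen barrier, probably through extra crosslinks. Start with 177 mg calcium propionate, or 0.95 mmol, in about 12 mL water. Trickle it into the vigorously stirred blend at 75 °C, stir for half an hour, cool, and expect pH 4.4–5.0. Don't raise the dose casually, as the film can crack.

Labs get mixed results, and the support comes from dry films containing oleic acid, so your glycerol and humidity may change the gain. Make controls with 105 mg anhydrous chloride, test replicates of both at 50% humidity, and compare permeance multiplied by thickness.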